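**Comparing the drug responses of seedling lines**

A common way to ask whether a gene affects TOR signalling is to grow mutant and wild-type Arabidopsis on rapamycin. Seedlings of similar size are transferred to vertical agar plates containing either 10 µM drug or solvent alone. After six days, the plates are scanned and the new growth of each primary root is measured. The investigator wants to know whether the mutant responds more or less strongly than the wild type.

Total growth answers this well only when inhibition is steady. On solid medium, rapamycin's effect can vanish within one or two days, possibly through precipitation. Inhibition lasting two days out of six appears at about a third of its real strength, and differences between lines shrink with it.

Therefore, mark each root tip on the back of the plate at transfer and every 24 hours. Scan at the end and trace between marks. For each line and day, calculate:

R = mean growth that day on drug / mean growth of the same line that day on solvent

Avoid cumulative lengths, which carry early inhibition forward. Plot R against day and choose one window for all lines, preferably from a pilot. If R returns towards 1, use the early interval, probably the first two days, and report recovery time separately. Within that window, test the line-by-treatment interaction on log growth, accounting for plate.

Evidence for this fading is limited, so check your own medium and lines. If R holds steady, total growth is adequate.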